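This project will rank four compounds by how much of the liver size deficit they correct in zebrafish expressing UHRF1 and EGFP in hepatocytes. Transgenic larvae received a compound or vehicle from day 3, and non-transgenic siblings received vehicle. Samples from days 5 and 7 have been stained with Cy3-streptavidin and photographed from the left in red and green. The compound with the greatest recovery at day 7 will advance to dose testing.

Streptavidin staining reflects hepatocyte biotin and can vanish from a liver that is still present. UHRF1 transgenics lose it by day 7 while siblings retain it, so a ranking based on Cy3 could reward restored staining instead of growth.

We will first outline day 5 transgenic left lobes separately in each channel, omitting gut and yolk, and obtain d = ln(EGFP area / Cy3 area). We will accept agreement if d is unrelated to size and the confidence limits of exp(mean d) depart from one by much less than a worthwhile treatment effect. Otherwise, we will measure histological sections.

Given agreement, projected left-lobe area will come from EGFP in every transgenic arm and from Cy3 in siblings. Unstained transgenics will stay in the analysis. Recovery will be (T − V) / (S − V), using day 7 mean areas for treated transgenics (T), vehicle transgenics (V) and siblings (S).

Because agreement beyond day 5 is unverified, some older livers from each arm will be checked anatomically. Staining status will be a separate outcome.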